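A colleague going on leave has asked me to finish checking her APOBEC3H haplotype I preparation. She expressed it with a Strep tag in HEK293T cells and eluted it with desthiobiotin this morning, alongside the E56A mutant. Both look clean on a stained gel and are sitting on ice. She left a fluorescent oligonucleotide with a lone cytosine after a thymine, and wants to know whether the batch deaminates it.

Is there any reason to avoid using these eluates? The haplotype I preparation known to lose activity on elution is the GST fusion from insect cells, which I would assay on freshly washed glutathione beads. Hers is Strep-tagged and comes from human cells, and that form stays active after desthiobiotin elution. An ordinary solution assay is the right choice.

I'll use her gel to equalise wild type and mutant, then prepare a few dilutions of each in reaction buffer. To 18 µL of protein I'll add 2 µL of 1 µM oligonucleotide, giving 100 nM. The tubes will spend two hours at 37°C before uracil DNA glycosylase, alkali and denaturing electrophoresis. Since RNA can inhibit APOBEC3H, a duplicate set will get RNase A.

For each lane, I'll subtract background and divide the cleaved signal by the sum of cleaved and intact signals. A uracil-containing substrate will verify the cleavage chemistry. If wild type gives product while E56A and the sample without glycosylase do not, I'll tell her that the batch is active.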